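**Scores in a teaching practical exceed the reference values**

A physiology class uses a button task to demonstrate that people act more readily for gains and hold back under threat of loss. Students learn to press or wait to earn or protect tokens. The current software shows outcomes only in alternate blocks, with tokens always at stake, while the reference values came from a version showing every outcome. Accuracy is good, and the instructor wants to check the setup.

**Likely cause:** Blocks without feedback can raise measured Pavlovian bias by roughly 40%, because pressing declines chiefly for loss cues. Total accuracy may even improve, so it cannot validate the comparison.

**Fix:** Split the records by block type. Tabulate all four accuracies and compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Compare only feedback blocks with the reference.

**Confirm:** Look for poorer go-to-avoid and better nogo-to-avoid with outcomes hidden, since this effect has limited support. Tell the class that either a weaker sense of control or more cautious responding could produce that pattern.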